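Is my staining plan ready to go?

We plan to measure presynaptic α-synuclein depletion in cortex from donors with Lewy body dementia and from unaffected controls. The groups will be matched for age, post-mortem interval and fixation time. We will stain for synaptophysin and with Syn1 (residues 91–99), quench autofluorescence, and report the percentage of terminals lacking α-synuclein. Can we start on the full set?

Best answer

Reviewers will ask about post-mortem decay, but your matching addresses that.

My concern is that a single small site stands for the whole molecule, which is aggregated in just one group. When something bulky sits over a site, a binding assay underreports the target. You can see a similar problem with lipids spotted on membranes. Applying blocking protein first can erase real binding, possibly by covering the little head groups that the test protein needs.

In your sections, the cover could be α-synuclein itself, because the Syn1 epitope abuts the fibril core. Patient terminals would then look emptier than they are. Masking probably contributes in seeded mice, and I would treat it as something to check in human cortex.

Before starting, add an adjacent series from every donor, stained with a C-terminal antibody (residues 130–140), to confirm any depletion. Draw terminals from synaptophysin alone, and check that both antibodies label similar fractions in controls. Make intensity loss per donor your headline measure and give both estimates, since the percentage of negative terminals can vary severalfold with the antibody. The C-terminus can itself be clipped off, so neither stain is definitive. A fall in both supports depletion, while any excess with Syn1 should be described as possible masking.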